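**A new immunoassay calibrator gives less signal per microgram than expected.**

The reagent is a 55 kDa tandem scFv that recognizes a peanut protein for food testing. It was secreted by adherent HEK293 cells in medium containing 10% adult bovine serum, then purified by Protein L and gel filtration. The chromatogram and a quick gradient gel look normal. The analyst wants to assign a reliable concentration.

**Possible cause.** Some measured protein may be bovine. Protein L can retain IgG despite its advertised specificity, along with albumin–product complexes and roughly 50 kDa kappa chains that share the monomer peak. This is documented for just one construct in plasma, so confirm it in your material.

**Diagnosis.** Test the capture eluate by bovine IgG ELISA. Examine about 500 ng per sizing fraction on a silver-stained, nonreducing 8% gel. A 50 kDa band that becomes 25 kDa upon reduction suggests paired light chains. Use blots to tell albumin from product.

**Remedy.** If IgG is appreciable, run the eluate over Protein G in PBS at pH 7.2 and keep what passes through. Having no Fc, the reagent should escape while IgG binds. Check recovery and calculate removal as 1 − (IgG mass after / IgG mass before). Repeat gel filtration, discard the dimer shoulder, and assign concentration from the cleanest monomer fractions.

**If kappa chains persist.** Check interference with an antigen-negative control, and treat total protein as an upper limit on reagent concentration.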